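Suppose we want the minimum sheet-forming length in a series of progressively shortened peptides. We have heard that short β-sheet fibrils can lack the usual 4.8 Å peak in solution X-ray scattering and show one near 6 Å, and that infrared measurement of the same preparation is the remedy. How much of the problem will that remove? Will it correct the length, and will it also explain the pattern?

A hasty reading could put the minimum about three residues too high, as it can for capped semenogelin I fragments. In other families, that is a reason to check.

Start with d = 2π/q, which places a 4.8 Å repeat at 1.31 Å⁻¹. Intensity there scales with |F|², where F sums the waves scattered by the whole repeating unit. Now assume that the packing puts two equal contributions half a cycle apart. Then F = f − f = 0, although the strands remain. This cancellation is only an assumption, and a weak signal could also hide the peak.

Amide I absorption instead arises from coupled backbone carbonyl vibrations, so it needs no lattice reflection. Replace interfering trifluoroacetate with chloride, split one D₂O preparation, and measure the aggregates both ways that day. A strong, narrow band near 1620 cm⁻¹ indicates sheets, with less extended ones possible at 1630–1635 cm⁻¹.

This corrects misclassification wherever the band appears, but cannot identify the 6 Å spacing. Take the minimum length from infrared, and keep sheet stacking tentative.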